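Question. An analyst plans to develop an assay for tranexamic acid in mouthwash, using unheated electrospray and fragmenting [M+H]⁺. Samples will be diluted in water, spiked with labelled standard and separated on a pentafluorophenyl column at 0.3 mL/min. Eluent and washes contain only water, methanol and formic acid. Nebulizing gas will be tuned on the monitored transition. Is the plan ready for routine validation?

Model answer. The plan trusts an energetic step to deliver one particular species. Such steps can also join the analyte to its surroundings, depleting the form being counted. For this drug in acetonitrile-rich eluent, an unheated source at high gas and liquid flows can give almost entirely the acetonitrile adduct, which then makes the better precursor.

That conversion requires acetonitrile to reach the spray. Here the diluent, eluent and washes contain none, so the adduct cannot form, and there is no reason to slow the separation on its account. The analyst should keep m/z 158.2, tune the gas as proposed, and proceed to ordinary calibration and validation on area ratios.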